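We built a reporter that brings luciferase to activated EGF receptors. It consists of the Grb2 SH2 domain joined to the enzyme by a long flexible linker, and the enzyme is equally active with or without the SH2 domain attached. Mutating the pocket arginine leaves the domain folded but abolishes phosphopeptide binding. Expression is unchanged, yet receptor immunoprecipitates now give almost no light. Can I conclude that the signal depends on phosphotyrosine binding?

Yes, you can. Pocket mutants become ambiguous when the SH2 domain also activates its enzyme through direct contact, because the substitution may disturb that surface while leaving the fold intact. Your luciferase sits on a flexible tether and works equally well alone, so there is no activating contact to damage, and an NMR comparison of the domains is unnecessary. Your folding, binding and expression controls support the usual interpretation. Normalise the recovered light to the input, and report that recruitment of the reporter depends on phosphotyrosine binding.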